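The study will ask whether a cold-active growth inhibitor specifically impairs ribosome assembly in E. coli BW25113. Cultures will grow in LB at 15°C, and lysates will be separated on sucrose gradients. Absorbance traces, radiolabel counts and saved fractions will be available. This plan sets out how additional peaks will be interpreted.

No peak will be identified by position alone, because vancomycin also yields a particle near 40S in this medium at this temperature. Its identity is unknown, and the evidence covers one condition.

The primary comparison will include inhibitor, vehicle, vancomycin and erythromycin, with each drug at twice its minimum inhibitory concentration at 15°C. We will add [14C]-uridine at dosing and profile at one and six hours. A peak shared with vancomycin will not count as specific at that time, and we will examine the earlier samples.

Primer extension against matching vehicle fractions, together with mass spectrometry, will test for unprocessed 23S rRNA, DeaD and depleted late-binding proteins. After three hours' labeling, treated and vehicle cultures will be washed and chased with a 1000-fold excess of unlabeled uridine. Conversion to 50S and 70S will support a productive precursor, and persistence will be scored as inconclusive.

Because these tests aren't known to discriminate vancomycin's particle, we will claim specificity only when controls, composition and chase concur, with bulk translation, cell-free translation and ribosomal protein synthesis preserved.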